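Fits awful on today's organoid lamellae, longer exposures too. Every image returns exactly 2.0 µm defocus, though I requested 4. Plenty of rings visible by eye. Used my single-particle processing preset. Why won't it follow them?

Your single-particle preset most likely caps the defocus search at 2.0 µm. An identical value on every image suggests the fit is stuck at a limit, which longer exposures can't fix.

Refit one image near the lamella's flat orientation, searching 1 to 8 µm over a resolution range of about 30 to 8 Å. Check the units, since CTFFIND expects 10,000 to 80,000 Å for that search. If the result lands near 4 µm and the model follows the rings, reprocess everything.

If it doesn't, check these in order:

- The preset may carry the wrong pixel size. Enter the value for the images being fitted, allowing for binning or super-resolution, because fitted defocus scales roughly with its square. Confirm voltage and Cs too.
- The fit may include too much noise. Try stopping at 10 to 12 Å, with phase-shift search off unless you used a phase plate.
- The actual defocus may differ from your request. If the rings now match at another value, use it, and check that your focus area is at the target's height next time.

With plenty of visible rings, today's data are probably fine. Redo any CTF correction based on the old values, save a separate tomography preset and return to your usual exposure.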